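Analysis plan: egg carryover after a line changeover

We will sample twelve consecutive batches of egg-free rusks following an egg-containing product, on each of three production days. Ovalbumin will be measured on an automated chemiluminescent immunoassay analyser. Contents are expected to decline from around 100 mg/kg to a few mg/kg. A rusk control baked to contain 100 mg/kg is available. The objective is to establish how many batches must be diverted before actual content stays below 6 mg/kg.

Recovery will be calibrated around 6 mg/kg, because that is where batches are accepted or diverted. In baked food, recovery can drop from roughly 80% at high levels to roughly 40% at trace levels. Using the existing control throughout could therefore halve the late-batch estimates and make the line appear clean too early. Evidence for the decline is limited to a narrow ELISA setting and its cause is unknown, so all corrections will come from our own references.

1. We will prepare a blank and references at 3, 6, 12 and 30 mg/kg, adding diluted egg premix to the dough before the full production bake. The existing control will cover the upper range.
2. True concentration will be the mass of ovalbumin added divided by the finished rusk mass.
3. Each reference will be extracted at least three times alongside the samples. Recovery will be mean reading divided by true concentration. Neither close replicates nor readings within the analyser's range will count as evidence of accuracy.
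4. A single factor will be used only where recovery is demonstrably flat. Elsewhere, a reading y between reference readings y1 and y2, with true contents c1 and c2, will be converted as c1 + (y − y1)(c2 − c1)/(y2 − y1).
5. Samples reading below the lowest reference will be reported as below that level, without extrapolation. Those above the highest will be reported as above it.
6. An independently prepared 6 mg/kg reference will check the curve. A batch will pass only if it reads below this reference by more than the measurement uncertainty.
7. Until these references are measured, each reading will be divided by 6 to give the recovery below which that batch fails. Batches will be held wherever that recovery is plausible.
8. For each day, we will identify the first batch from which all subsequent batches pass. The latest of these will set the proposed number to divert.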